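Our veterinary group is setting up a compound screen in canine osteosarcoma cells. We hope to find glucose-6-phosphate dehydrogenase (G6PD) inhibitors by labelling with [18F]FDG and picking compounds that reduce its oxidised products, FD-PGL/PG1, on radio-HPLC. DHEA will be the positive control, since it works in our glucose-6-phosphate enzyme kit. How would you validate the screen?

Your scoring rule could discard real inhibitors. DHEA and G6PDi-1 can push both uptake and FD-PGL/PG1 upwards despite blocking glucose-6-phosphate oxidation. Reports are few and conflicting, so establish the behaviour of your dog cells first.

1. Find out whose product you are measuring. Deplete G6PD and hexose-6-phosphate dehydrogenase in separate cultures, confirming by immunoblot after roughly three days. Losing G6PD may sharply lower the peak, while losing the other enzyme may hardly move it.
2. Test lysate on FDG-6-phosphate as well as glucose-6-phosphate, each with and without compound, using 30 mM substrate, 0.6 mM NADP+ and absorbance at 340 nm.
3. Give depleted, control, DHEA-treated and G6PDi-1-treated cultures an hour of tracer in 1 g/L glucose.
4. Express combined lactone and acid as a share of all peak areas, and scale by uptake per cell.

Proceed only if G6PD depletion reduces the signal. Even then, follow up compounds that shift it either way, because each drug's direction has to be determined individually.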